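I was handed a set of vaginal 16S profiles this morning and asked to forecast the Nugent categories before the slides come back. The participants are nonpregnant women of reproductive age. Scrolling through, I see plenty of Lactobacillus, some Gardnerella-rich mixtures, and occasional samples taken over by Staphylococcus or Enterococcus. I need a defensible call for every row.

I should forecast 0–3 for the Staphylococcus and Enterococcus samples, following how smears from those communities usually read. Tallying points would give me at least four for missing lactobacilli, typically one category too high. My table holds proportions, which cannot tell me how many rods a reader will see.

I will sort provisionally by dominant taxon and give each group its commonest observed category. Support for these two rare groups is slim, so I will compare my calls with the blinded readings, counting women as well as swabs and expecting some higher scores.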